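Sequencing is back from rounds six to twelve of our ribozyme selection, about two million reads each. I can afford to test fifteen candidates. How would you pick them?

I'd cluster the reads into families and test one representative from each of fifteen, chosen on enrichment as well as abundance. The fifteen commonest sequences in round twelve are likely to be variants of a few winners, and late rounds reward efficient amplification as well as catalysis.

Trim the constant regions, filter for quality and length, and convert counts to reads per million. Cluster with FASTAptamer or similar, starting at about 85 to 90% identity, then plot each family's frequency across the rounds. Distrust ratios based on fewer than about fifty reads. Compare predicted folds and conserved motifs too, because apparently unrelated families can share a catalytic core.

Give five slots to the largest families in round twelve and six to those rising fastest over the last three or four rounds, even if they're still below 1%. If you shortened the reaction or lowered the substrate concentration along the way, favour families that gained at that point, since that's your best evidence for speed or tighter binding. Spend three more on enriched families with distinct folds, and the last on one that peaked early and then declined. If you only have a few families, use the spare slots on variants that are overtaking their parent.

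Within each family, take the most abundant real sequence unless another is clearly outgrowing it, as a consensus may never have been selected. Drop anything that also enriched in a no-substrate control, if you sequenced one, and be wary of new, extensive complementarity to your primers or capture oligo.

Keep the constant regions for the first test, because they often form part of the fold. Transcribe from DNA templates and assay under selection conditions at roughly ten minutes, one hour and overnight, with the round twelve pool as a benchmark. If you can order in two batches, test ten first and spend the last five on relatives of the best, or on new families if those disappoint.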